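If several enzymes restore the same growth to a mutant yeast, it is tempting to call them equally good. But a heavily engineered strain can have a speed limit of its own, possibly from chromosomes rearranged during construction. Weak and strong enzymes then reach the same ceiling.

Cell biologists meet something similar when they silence the gene NSD1 in the liver cancer line HepG2. Little may change, suggesting that the method failed, when the gene was nearly silent already. Both experiments inherit a deficiency that nobody ordered.

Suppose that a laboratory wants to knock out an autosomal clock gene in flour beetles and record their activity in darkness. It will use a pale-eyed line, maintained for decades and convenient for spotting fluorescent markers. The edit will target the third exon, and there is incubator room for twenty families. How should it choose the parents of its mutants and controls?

The beetles, like the yeast and the cells, were chosen for convenience and have had years to lose things. If some already lack the gene, mutants will turn up among the controls, and the edit will seem weaker than it is.

For these beetles that is only a suspicion, though white-eyed crickets can carry just such a deletion in the clock gene *period*. Breeding animals also add a complication: a carrier may behave normally and yield flawless sequence, because the test reads only the surviving copy.

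The laboratory should therefore count copies as well as read them. It should amplify the target exon, a neighbour and an unrelated gene from each unmated candidate. Repeated target failure with a working control may mean that the DNA is missing. Digital PCR against a single-copy autosomal gene should then give about 1 for intact beetles and 0.5 for carriers. Only those with two intact copies should become parents.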